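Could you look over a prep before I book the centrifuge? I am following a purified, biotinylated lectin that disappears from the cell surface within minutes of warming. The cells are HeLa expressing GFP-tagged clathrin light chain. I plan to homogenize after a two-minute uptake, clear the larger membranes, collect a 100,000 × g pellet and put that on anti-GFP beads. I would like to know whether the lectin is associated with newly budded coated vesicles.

Where clathrin-associated cargo sediments depends on how long the membrane keeps its coat. Plant vesicles uncoat gradually and carry clathrin as far as the early endosome. That is the likely reason why, in infected leaves, cargo is best captured from a 30,000 × g pellet that might otherwise be thrown away.

Your cells are HeLa, whose endocytic vesicles uncoat within seconds of budding, before they fuse with endosomes. The newly budded carriers you want are small, so go ahead with the high-speed pellet.

Chill the cells promptly and homogenize in cold, detergent-free MES buffer at about pH 6.5 to help preserve coats. Perform your normal clearing spin, pellet the supernatant at 100,000 × g, resuspend gently and capture on the beads. Probe the eluate for lectin, GFP and the adaptor AP-2, with transferrin receptor as a positive control. Run cells lacking GFP alongside, since lectins can stick to bead matrices. Also include cells kept on ice throughout, to reveal any contribution from lectin that never left the surface.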